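Glance at the readout and you would say that the mutant makes perfectly good biofilm. You would be wrong, because it cannot make the matrix. Viruses have burst some of its cells, others have clumped, possibly pushed together by released polymers, and the camera has recorded the clumps as biofilm.

Whenever we let appearance define a structure, other processes that produce that appearance get included in our answer.

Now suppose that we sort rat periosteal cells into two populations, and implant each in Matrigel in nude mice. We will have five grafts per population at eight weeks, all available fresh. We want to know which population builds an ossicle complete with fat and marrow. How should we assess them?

You will want to look for white circles among crowded nuclei. But the circle is as ambiguous as that dark clump. It may be a fat cell emptied by solvents, or a space that never held fat, probably leftover gel. We could award a population a tissue that it never made, just as we awarded the mutant a biofilm. The microbiologist can often exclude clumps by their area, whereas we have to test composition.

So freeze some tissue on harvest day and stain it with Oil Red O. Stain for perilipin as well, and put known fat through both procedures. A perilipin rim, backed by lipid, earns the name adipocyte. Two negatives mean a non-adipocytic space. Then turn to those crowded nuclei, which might be inflammatory cells. Compare them with native marrow, and say "marrow-like" only when you find mixed blood precursors, megakaryocytes and sinusoids containing red cells.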